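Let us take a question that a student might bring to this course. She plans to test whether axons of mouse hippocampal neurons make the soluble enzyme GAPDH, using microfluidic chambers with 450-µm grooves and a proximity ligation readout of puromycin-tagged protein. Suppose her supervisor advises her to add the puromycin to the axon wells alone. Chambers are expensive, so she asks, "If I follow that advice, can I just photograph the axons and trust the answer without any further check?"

No. The advice is the right place to start, but she needs the checks.

Here is what happens in embryonic rat cortical neurons at nine days, with 750-µm grooves. Put 1.8 µM puromycin on the cell bodies alone for fifteen minutes, and puncta for the membrane protein Rtn-1C appear in the axons, above background. So a long groove and a brief pulse do not guarantee that labelling stays where you put the drug. Treat the axons alone, however, and the cell bodies show virtually nothing. That is why her supervisor's design works in that system, whether the crossover turns out to be travelling peptide or spreading puromycin.

She has a different neuron, a soluble protein and shorter grooves. Whether the same one-way pattern holds for her is unsettled, and pictures of axons alone cannot tell her.

First, then, she gives 1.8 µM puromycin only to the axons for fifteen minutes and fixes immediately. She photographs the cell bodies too. This is the crucial check, because it shows whether labelling stayed on the treated side, and it costs no extra chamber.

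Second, she pretreats another chamber's axons with 40 nM emetine for ninety minutes before the pulse. That tells her how many spots to expect when translation is inhibited.

Third, she applies GAPDH siRNA only to axons for twenty-four hours before labelling. A drop in puncta supports the identity of the signal.

Fourth, she pulses a sister chamber only on the somatic side and images both compartments. Axonal spots above background mean that crossover occurs for her target, and direct axonal labelling should give the stronger signal.

She should buy the extra chambers, and call GAPDH locally synthesised once her axon-only signal stands above emetine with the cell bodies virtually blank.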